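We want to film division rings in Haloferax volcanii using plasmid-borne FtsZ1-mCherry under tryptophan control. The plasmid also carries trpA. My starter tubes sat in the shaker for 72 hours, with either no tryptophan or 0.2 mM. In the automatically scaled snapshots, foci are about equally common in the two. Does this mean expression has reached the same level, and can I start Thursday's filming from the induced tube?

Start from the tube without tryptophan. Equally common foci do not establish equal expression, and automatic scaling conceals brightness differences. Stationary leakage tends to give several little spots, around ten times dimmer than the single large focus produced by continuous induction. The little spots disappear within roughly 12 hours of growth. The large ones can remain in nearly half the cells at 18 hours and are probably inclusion bodies, even at mild doses.

1. Photograph both starters with matching settings and no saturated pixels. Compare spots per cell, their area and their intensity above background.
2. On Wednesday, dilute the uninduced starter into fresh medium. Leave one portion free of tryptophan, and give others a range of doses up to 0.25 mM.
3. Regrow the induced starter with tryptophan alongside them.
4. Inspect everything at 0, 6, 12 and 18 hours, scoring rings apart from foci.
5. Film at the lowest dose that gives usable rings. Wherever bright single foci persist, cut the dose or induction time.

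The ratio and timing come from limited work on one fusion, so let this time course confirm them for your mCherry version.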